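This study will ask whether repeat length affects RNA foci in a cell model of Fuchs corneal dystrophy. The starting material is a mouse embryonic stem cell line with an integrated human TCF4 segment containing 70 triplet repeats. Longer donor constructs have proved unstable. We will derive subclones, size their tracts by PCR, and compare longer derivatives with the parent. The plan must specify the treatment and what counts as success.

The primary treatment will be wild-type Cas9 ribonucleoprotein, cutting once about 15 bp outside the tract. Nicking would preserve the flanks and works at C9orf72, but it may produce no expansions at this triplet repeat. We expect a few percent of cut clones to lengthen, so we will screen 200–300. The endpoint is the fraction with gains confirmed by long reads, compared with untreated subclones. Missing PCR products will not count. Because evidence is limited and results differ between laboratories, a nuclease-versus-nickase pilot will check this choice first.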